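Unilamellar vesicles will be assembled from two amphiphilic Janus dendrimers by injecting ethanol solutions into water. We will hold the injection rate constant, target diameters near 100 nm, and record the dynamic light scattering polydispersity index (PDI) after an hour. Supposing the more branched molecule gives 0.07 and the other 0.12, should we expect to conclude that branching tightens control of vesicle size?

The argument rests on a modest difference in a single number, extracted from the combined response of everything in the sample. Where that response rises steeply with size, quite different populations can earn the same score. Scarce large objects count for too much, abundant small ones count for little, and shape goes unrecorded.

These are probably the reasons that block copolymer vesicles with matching PDIs can differ about twofold in radius spread. Whether dendrimer vesicles do so needs checking, but branching alters molecular packing and could yield micelles alongside vesicles. Those would scatter feebly, while a trace of aggregate could raise the rival's index. You might then credit branching with improving a sample that it had made more heterogeneous.

I would expect no conclusion from those values alone. A PDI under 0.1 doesn't demonstrate a narrow distribution, its square root isn't a dependable width, and a gap this small may point backwards. Please add cryogenic transmission electron microscopy of both products to establish which structures are present. Follow it with small-angle X-ray scattering, where a narrow population should give several fringes. Fit a vesicle model, allowing for instrumental smearing because that also damps fringes, and base the branching claim on the radius standard deviation divided by its mean.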